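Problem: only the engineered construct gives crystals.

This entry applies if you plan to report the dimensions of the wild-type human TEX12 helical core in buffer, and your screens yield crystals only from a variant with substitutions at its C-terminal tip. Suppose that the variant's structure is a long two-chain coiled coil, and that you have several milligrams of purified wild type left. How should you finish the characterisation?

Most people would first weigh the wild type, run AlphaFold2 multimer, and accept the crystal model when both indicate a dimer. For the TEX12 core, this gets the chain count right but makes the molecule up to twice too long. The evidence comes from different molecules, and the mutant that crystallises as a dimer is itself an extended tetramer in solution.

1. Write down the sequence behind each structure, prediction and mass. Run both constructs through size-exclusion chromatography with multi-angle light scattering at about 1 and 10 mg/ml. Different chain counts at either loading rule out borrowing the variant's overall fold. Equal counts still leave shape undecided.

2. Measure the wild type by size-exclusion-coupled small-angle X-ray scattering. This is the decisive step. Load more than 5 mg/ml on a Superdex 200 Increase 10/300 at 0.5 ml/min. One species must dominate, so if the complex dissociates, raise the load to about 30 mg/ml, solubility permitting.

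3. Calculate the distance distribution, P(r), and take its maximum dimension as the length.

4. Fit the linear region of ln[qI(q)] = constant − q²Rc²/2, where I is intensity, q is the scattering vector magnitude and Rc is the cross-sectional radius. As empirical guides, 8–9 Å indicates two helices and 10–14 Å indicates four.

5. Compare length, Rc and the entire curve with the extended model, keeping it only if all three agree. The wild-type core is much shorter and has four-helix thickness, so fit folded-back models. If you have an antiparallel tetramer model, halve it and connect neighbouring helices with five-residue loops.

Scattering does not resolve detailed packing, so present hairpin chains as the likeliest explanation. Report the measured wild-type dimensions, and use the crystal to describe contacts within that crystal.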